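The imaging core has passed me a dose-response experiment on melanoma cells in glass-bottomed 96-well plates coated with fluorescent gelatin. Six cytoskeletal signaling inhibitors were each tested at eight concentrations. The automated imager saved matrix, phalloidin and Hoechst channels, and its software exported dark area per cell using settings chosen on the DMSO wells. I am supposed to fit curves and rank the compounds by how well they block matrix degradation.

I can't fit that export until I know what made the pixels dark. These compounds could alter adhesion or contractility, so cells at some doses might peel up a layer that stays put in DMSO. Digestion may cover well under one percent of a field per cell, so a single peeled patch could make a good inhibitor look inactive or stimulatory.

I'll pull uncorrected matrix and phalloidin images for every compound and dose, with well identities hidden. Dark specks without bright rims count as digestion. Sharply bounded gaps beside bright wrinkles count as suspected tears. I'll mask tears and folds before background correction, apply one threshold, and divide degraded area by nuclei from the same usable regions. A size cutoff won't do, since real spots coalesce.

Each curve needs torn area and the excluded cell fraction beside it. I'll also fit with and without masking across independent runs, because I may be discarding the strongest responders. Doses I can't disentangle get marked unquantifiable.

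My criteria are reasoned but untested. Repeating suspect doses with GM6001 should largely eliminate digestion and leave mechanical damage.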